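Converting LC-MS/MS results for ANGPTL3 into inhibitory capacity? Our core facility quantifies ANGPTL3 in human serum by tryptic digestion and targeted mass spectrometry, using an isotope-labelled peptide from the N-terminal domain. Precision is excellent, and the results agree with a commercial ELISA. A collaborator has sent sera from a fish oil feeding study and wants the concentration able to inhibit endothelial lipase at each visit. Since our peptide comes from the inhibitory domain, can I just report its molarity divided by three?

**Best answer**

Dividing by three assumes that every chain belongs to a trimer. That is roughly true of recombinant ANGPTL3, but in serum the majority appears to be full-length monomer, and only the trimerised protein inhibits the lipase. Digestion releases the same peptide from either form. An ordinary two-epitope ELISA also counts both, so agreement just shows that you have two measures of total. Both probably overstate trimer more than twofold.

Keep your LC-MS/MS for total, and add a measurement on undigested serum:

1. Take one monoclonal against the N-terminus. Use a biotinylated batch to capture and a labelled batch to detect. Signal then needs a second copy of the epitope, which monomers lack.
2. Standardise on wild-type protein after measuring its trimer content by mass photometry or blue native PAGE. Trimer in nM is ng/mL divided by 190.
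3. Collect Superdex 200 fractions from a serum pool, and measure trimer, total and ANGPTL3/8 across them. You want a single early trimer peak, ANGPTL3/8 just behind, and a larger overlapping peak seen in total.
4. Rerun the pool spiked with wild type, then separately with the trimerisation mutant L124A. The first should build the trimer peak. The second should build the later total peak with almost no added trimer signal.
5. Show that the later peak is monomer by immunoprecipitation and blue native PAGE. It runs early, probably bound to another protein, so ignore size markers.
6. Challenge the assay with purified ANGPTL3/8, since it contains two ANGPTL3 chains. Correct any response or pick another antibody.
7. Using consistently fasted samples, report trimer as the main result, with total, ANGPTL3/8 and their trimer fraction: 3 × trimer nM divided by total chain nM.

The human evidence is still slim, so check that fraction at every visit. Monomer inactivity is extrapolated from mutants, larger oligomers also register, and none of these numbers is a validated predictor of percentage inhibition in the body.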